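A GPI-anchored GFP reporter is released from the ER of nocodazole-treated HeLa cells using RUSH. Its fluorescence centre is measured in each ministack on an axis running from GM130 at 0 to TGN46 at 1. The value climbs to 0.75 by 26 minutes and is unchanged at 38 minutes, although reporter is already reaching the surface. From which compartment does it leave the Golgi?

Each molecule contributes light at its own position. If a fraction fᵢ sits at xᵢ, the measured centre is X = Σfᵢxᵢ.

Biotin release is effectively irreversible, so latecomers keep entering at 0 while earlier molecules collect in the trans-Golgi network (TGN) at 1. With a quarter at the entrance, X = 0.25 × 0 + 0.75 × 1 = 0.75. Cargo confined to a trans cisterna could read identically, however many stacks you average. Three tests follow.

First, shrink the cis term. Chase for at least 60 minutes, until the ER empties, and see whether cargo overtakes galactosyltransferase.

Second, measure the fractions directly. Count immunogold in each cisterna and the TGN across more than 15 stacks at the plateau, looking for two peaks.

Third, record the route. A soluble furin-site reporter that is mostly intact in cells but secreted entirely cleaved supports TGN passage, although furin also acts beyond the Golgi.

Conclude passage when all three agree. Influx is only the probable explanation, and laboratories report mixed results, so test it in your cells.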